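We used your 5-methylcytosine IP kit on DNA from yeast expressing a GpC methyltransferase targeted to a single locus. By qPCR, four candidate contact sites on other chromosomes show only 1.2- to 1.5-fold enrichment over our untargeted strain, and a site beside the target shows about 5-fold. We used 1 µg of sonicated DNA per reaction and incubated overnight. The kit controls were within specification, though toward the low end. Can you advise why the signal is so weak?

The likeliest explanation is that the distant sites carry little methylation above background. Contacts between chromosomes occur in a minority of cells, while free enzyme methylates accessible DNA in all of them. With 5-fold enrichment beside the target, 1.2- to 1.5-fold is plausible, but it represents only 0.3 to 0.6 cycles and cannot establish a contact without replication. Your controls indicate that the IP worked, although recovery may have room to improve.

The quickest check is to compare percent input in both strains, alongside DNA from yeast with no methyltransferase, which has essentially no 5-methylcytosine.

If the untargeted strain is well above the no-enzyme sample, background methylation is limiting you. Reduce enzyme expression or shorten induction, and confirm that both strains express similar amounts. If both are near the no-enzyme level and recovery beside the target is also low, try longer induction and check that your amplicons lie in nucleosome-depleted regions with several GpC sites.

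Low recovery of both the target and the methylated control would instead suggest an inefficient IP. Incomplete denaturation is a common cause, since the antibody prefers single-stranded DNA. Heat at 95°C for 10 minutes, chill immediately on ice, and keep the sample cold. Also confirm fragments of about 200 to 500 bp and measure RNase-treated DNA by fluorometry, because yeast RNA inflates absorbance readings. Your 1 µg input and overnight incubation are reasonable, and increasing them is unlikely to help.

If the no-enzyme sample itself gives substantial recovery, nonspecific binding is compressing the ratios. Add a wash and transfer the beads to a fresh tube before elution.

For the next run, we suggest at least three biological replicates with triplicate qPCR wells, normalized to input and to several noncontact loci of similar accessibility and GpC content. If the differences remain marginal, targeted bisulfite sequencing will measure GpC methylation directly. If that confirms weak distant methylation, check whether your target lies within about 3 kb of a nuclear pore attachment site (an Mlp1 binding peak in budding yeast). Tethering probably limits the enzyme's reach there despite good local signal, so retargeting 7 to 9 kb from the nearest peak may reveal more contacts. Should the kit controls fall below specification, please send us the lot number and Ct values.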